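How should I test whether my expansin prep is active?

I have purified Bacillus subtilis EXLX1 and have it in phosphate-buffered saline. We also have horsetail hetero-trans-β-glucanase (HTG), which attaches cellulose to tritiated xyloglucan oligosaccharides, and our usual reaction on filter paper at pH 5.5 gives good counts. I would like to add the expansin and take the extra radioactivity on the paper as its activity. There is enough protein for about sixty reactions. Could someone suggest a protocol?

Change the pH first. Although HTG works best at 5.5, expansin adds little or nothing there, so a sound prep could look dead. Expect the strongest stimulation at 4.5 and a moderate one at 6 and 6.8. Nobody knows what causes the dip.

Run expansin and buffer controls in triplicate at all four pH values, with inactive-HTG blanks.

1. Adjust each succinate stock until a scaled-up mock reaction reaches its target pH, because the phosphate in your saline will shift it.
2. Moisten 20 mg of alkali-treated, washed filter paper with 20 µl of saline containing either 400–800 ng of EXLX1 or none.
3. Add 10 µl containing HTG, 1 kBq of tritiated oligosaccharide, 0.45 M sodium succinate and 0.1% bovine serum albumin (BSA).
4. Seal and incubate for 24 hours at 22°C, keeping within HTG's linear range. Stop with 30% formic acid.
5. Wash in 6 M NaOH for 12 hours at 20°C, in 6 M NaOH for one hour at 100°C, and in running water overnight. Use alkali-resistant vessels and face protection.
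6. Scintillation-count the paper and calculate R = (counts with expansin − blank) / (counts with buffer − blank).

Adopt the pH with the largest reproducible R, provided its counts stand well above background. That may well be a pH with lower total counts than you usually see.

Never omit the BSA. It seems to stop HTG from being immobilised on the paper, and without it any protein might pass for expansin. True stimulation survives a large BSA excess.

At your chosen pH, check that the effect grows with dose, persists with extra BSA and vanishes when soluble xyloglucan replaces cellulose. Expansin without HTG should give background only. The evidence for this pH pattern is thin, so let your own scan decide.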